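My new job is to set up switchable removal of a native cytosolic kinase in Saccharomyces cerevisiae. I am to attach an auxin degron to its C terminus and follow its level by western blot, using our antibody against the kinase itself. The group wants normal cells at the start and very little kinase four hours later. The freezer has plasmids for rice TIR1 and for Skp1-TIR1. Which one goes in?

First I must put the same tagged kinase into three backgrounds, with no receptor, TIR1 and Skp1-TIR1, and run an untagged strain beside them. Picking the fusion because it sounds more efficient would be a mistake. With C-terminally tagged cytosolic GFP it needs about three hours against plain TIR1's two, although it avoids the roughly 30% that plain TIR1 removes without auxin. That ranking isn't established for native proteins, so my blots must decide.

Before treatment, I will compare kinase level and growth. Untagged against receptor-free tells me what the tag does, and any extra loss with a receptor is leak. I can't assume the fusion gives normal cells, since tagged native enzymes can have altered phenotypes even with it.

Next, all four cultures get 1 mM NAA in early log phase, and I sample across the four hours.

If the tag alone causes trouble, I will try another tag or terminus. Otherwise I keep plain TIR1 unless it leaks too much, and then take the fusion only if it preserves the kinase and meets our deadline.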